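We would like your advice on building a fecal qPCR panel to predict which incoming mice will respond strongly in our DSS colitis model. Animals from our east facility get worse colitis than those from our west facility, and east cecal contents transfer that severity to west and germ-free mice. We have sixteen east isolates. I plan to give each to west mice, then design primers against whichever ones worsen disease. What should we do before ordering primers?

Change the recipients you use to choose targets. East cecal contents bring their own supporting species, while a single isolate may find those missing in west or germ-free mice. Your panel could then omit a real driver.

Find an antibiotic that removes the excess severity in east mice and keeps it away after withdrawal through the DSS readout. Sequencing should show candidates depleted and part of the community intact. Stop the drug, gavage individual isolates daily for eight days, and begin DSS.

Include saline-dosed east mice with and without antibiotic pretreatment, and another pretreated group given an unrelated commensal. For your severity measure, calculate (isolate − antibiotic-only) / (untreated − antibiotic-only). Design primers against all reproducible restorers, even those that later fail in west mice. If no drug works durably, choose targets using pools and leave-one-out mixtures in west mice.

This screen rests on limited evidence, and a driver's presence may not predict severity in every community. Validate the panel on independent shipments before relying on it.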